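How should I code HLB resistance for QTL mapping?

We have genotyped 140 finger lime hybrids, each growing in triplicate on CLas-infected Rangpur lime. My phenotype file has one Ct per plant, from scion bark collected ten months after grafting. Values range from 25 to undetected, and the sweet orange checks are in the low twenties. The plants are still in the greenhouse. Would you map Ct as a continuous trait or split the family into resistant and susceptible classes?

Collect a different phenotype first. An infected rootstock probably keeps supplying bacteria to the scion's phloem, and qPCR also detects dead cells. Bark can be positive even at the tip, occasionally about as strongly as sweet orange, while leaves stay negative and budwood transmits nothing. Either coding could therefore score resistant hybrids as susceptible and blur your QTL.

Take the hybrids and checks through these steps. As starting cutoffs, call Ct up to 34 positive, 34–36 suspect and above 36 negative.

1. Verify infection in every rootstock. Infected bark often reads 28–33, so a stricter cutoff would exclude valid challenges.
2. Assay midribs and young flush apart from stems, repeatedly and ideally for two years. Until then, code bark-positive plants as unresolved.
3. Graft two 3–5 cm pieces of apical budwood onto healthy sweet orange, assaying part of each. Avoid bark patches, which often fail. Tip-prune recipients at three months and test their leaves at 12 and 24 months.
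4. If practical, also test leaves of rooted cuttings after ten months, shoots of top-grafted sweet orange, or clean psyllids caged on flush for 72 hours. Propagate soon, since declining rootstocks can kill even resistant scions. Do not score decline as susceptibility.
5. Last, cut scions to 5 cm above the union and test new leaves after 30 days, because regrowth pulls bacteria upward.

Code a hybrid susceptible if leaf infection is reproducible or it transmits comparably to the checks. Code it resistant if leaves, regrowth and recipients stay negative while checks turn positive. Enter failed grafts and cuttings as missing.

Resistant calls are firmest when apical stems are negative too. Label the others "apparently resistant, with bacterial DNA in stems", keep monitoring them, and map with and without them. This approach rests on few genotypes and one rootstock, and it neither excludes low-level or transient infection nor establishes field resistance.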